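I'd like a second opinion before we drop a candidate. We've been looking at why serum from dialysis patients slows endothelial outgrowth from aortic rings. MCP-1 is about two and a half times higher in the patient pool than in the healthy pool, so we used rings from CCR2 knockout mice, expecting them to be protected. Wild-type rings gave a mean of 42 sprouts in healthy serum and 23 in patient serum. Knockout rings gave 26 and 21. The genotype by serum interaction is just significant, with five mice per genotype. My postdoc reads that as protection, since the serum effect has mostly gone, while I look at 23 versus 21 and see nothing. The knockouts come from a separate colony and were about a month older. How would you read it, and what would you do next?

I'd call it inconclusive and keep the candidate. Knockouts already sprout poorly in healthy serum, so the interaction could reflect a floor effect, and age and colony are confounded with genotype. Equally, 23 versus 21 doesn't exclude MCP-1. If sprouting needs normal levels but is slowed by an excess, removing all CCR2 signalling would hide a rescue. That's uncertain in rings, but testable.

1. Titrate anti-MCP-1 in twofold steps in both sera on wild-type rings, with matched isotype controls, aiming to remove only the excess. Recovery towards 42 sprouts in patient serum, at a dose that spares healthy serum rings, would be real protection. Confirm with a titrated CCR2 antagonist.
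2. Spike healthy serum with graded MCP-1, spanning the patient concentration, to see whether it inhibits.
3. If you revisit knockouts, use age-matched littermates, analyse by mouse, and include an unrelated inhibitor to show sprouting can fall further.

If neither partial nor full verified blockade rescues and spiking doesn't inhibit, drop it, especially as MCP-1 usually promotes angiogenesis.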